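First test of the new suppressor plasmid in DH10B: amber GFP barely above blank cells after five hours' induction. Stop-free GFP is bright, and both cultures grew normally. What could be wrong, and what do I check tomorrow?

My best bet is that you're making too little mature, charged suppressor tRNA. Bright stop-free GFP shows that the reporter's expression system works, and normal growth argues against serious toxicity. I'd consider these causes in order:

- The tRNA may be poorly expressed or processed. Check that the promoter matches your inducer and that its regulator is present, remembering that DH10B has no T7 polymerase. A bare mature tRNA sequence often processes badly, so add natural precursor flanks and a terminator, or use a proven lpp or proK cassette. If an operator lies after the transcription start, RNase P may not remove that extra RNA, leaving the tRNA inactive. In that case, use a hammerhead ribozyme as the 5′ flank, cleaving immediately before the tRNA's first nucleotide.
- The tRNA may be uncharged. An orthogonal tRNA needs its matching synthetase expressed and its amino acid supplied, typically at 1 mM. If you converted a native tRNA, changing the anticodon may have spoiled synthetase recognition, in which case supD or supF is safer.
- One construct may be wrong. Send both plasmids for whole-plasmid sequencing, checking the anticodon and the reporter's stop codon and reading frame. Confirm that they have compatible origins and different selection markers.
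- The amber site may be difficult to suppress or intolerant of the inserted residue. Use a single amber at a permissive position, such as sfGFP 151.

Check the maps and start cultures tonight. Tomorrow, the most informative test is to pair your reporter with a known working suppressor, and your suppressor with a proven amber reporter, for reading once the transformants have grown. If the first lights up, your reporter is fine, and if the second does, your suppressor works. A supE strain such as DH5α can stand in for the known suppressor, provided the site tolerates glutamine, though its signal may be modest.

Meanwhile, run an inducer series on your existing strain, inducing the suppressor at an OD600 of about 0.2, ahead of GFP if they're separately controlled. Include blank cells, reporter alone and stop-free GFP, and read fluorescence per OD at five hours and overnight. Resuspend in PBS first, because LB autofluorescence can hide weak suppression.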